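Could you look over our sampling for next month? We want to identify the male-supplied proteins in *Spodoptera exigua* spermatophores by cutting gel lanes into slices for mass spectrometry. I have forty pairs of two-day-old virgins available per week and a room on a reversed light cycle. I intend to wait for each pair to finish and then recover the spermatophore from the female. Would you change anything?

Yes, take the female away five minutes into copulation, easing the pair apart. The male will complete his spermatophore anyway, largely avoiding the female proteins that accompany dissected ones. Keep him in a clean container and collect it when growth stops, using a few trial pairs to learn the timing. Snap-freeze promptly, extract with inhibitors and search for semi-tryptic peptides, since his own proteases appear to cut protein even without her. Purity has not been measured, so also run natural spermatophores and virgin reproductive tracts from both sexes.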